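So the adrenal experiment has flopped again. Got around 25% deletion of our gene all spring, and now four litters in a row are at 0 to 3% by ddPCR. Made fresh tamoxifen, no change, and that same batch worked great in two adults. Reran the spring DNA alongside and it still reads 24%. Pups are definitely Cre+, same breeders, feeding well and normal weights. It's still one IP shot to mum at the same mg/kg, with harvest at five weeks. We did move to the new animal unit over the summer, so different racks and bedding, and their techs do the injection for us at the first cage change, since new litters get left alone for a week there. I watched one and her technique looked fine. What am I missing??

My bet is that the pups are now older when they're dosed. If litters are left alone for a week, mum's injection is happening at P7 or later. Were you injecting in the first few days in spring? With one maternal shot, that delay can cut measured deletion tenfold or more in kidney, and adrenal may behave similarly. The cause is uncertain: older pups may get less tamoxifen through milk, the locus may become less accessible, or your Cre may be missing its window, particularly if it targets the fetal cortex.

- Compare birth and injection dates for the spring and failed litters, and confirm the volume actually given.
- Ask for an exemption to dose one or two litters at the spring age (P1 or P2 if unknown), with another on the current schedule. Use the same tech and tamoxifen batch.
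- For a quicker answer, take adrenals from a few pups a week after dosing, leaving the rest until five weeks for comparison with spring.
- Check each group with a calibrated recombined-junction assay sensitive to about 1%. Exon-loss ddPCR can't reliably tell 3% from zero, and counts any lingering excised circles as undeleted.

If early access is refused, try repeated maternal doses or direct pup dosing, with protocol approval, though neither will help if the driver has switched off. If the ages match, direct dosing will also test whether milk transfer is the problem.

It may help your request that only mum needs handling, so the nest can stay undisturbed.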